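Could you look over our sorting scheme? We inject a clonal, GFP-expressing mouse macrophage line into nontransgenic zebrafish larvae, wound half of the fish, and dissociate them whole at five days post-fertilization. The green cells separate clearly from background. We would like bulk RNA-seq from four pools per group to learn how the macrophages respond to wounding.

Most people would sort live, non-autofluorescent GFP-positive singlets, and that is right here. Extra evidence of identity becomes necessary when the larvae themselves carry mpeg1.1:GFP, because their metaphocytes, neutrophils, dendritic-like and NK-like cells also express *mpeg1.1* and pass those gates. Your hosts are nontransgenic, so only the known macrophage line makes GFP.

Set the gate against uninjected larvae, keep the samples cold, and process both groups together. Align to a combined mouse and zebrafish reference, then compare mouse counts with pools as replicates. You need no second reporter.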